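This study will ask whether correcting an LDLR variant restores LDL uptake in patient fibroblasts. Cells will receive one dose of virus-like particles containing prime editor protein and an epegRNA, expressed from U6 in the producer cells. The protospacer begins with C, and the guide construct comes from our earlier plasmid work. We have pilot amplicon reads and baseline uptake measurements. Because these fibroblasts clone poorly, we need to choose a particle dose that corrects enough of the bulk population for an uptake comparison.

The spacer will be settled before the dose. We will sequence the inherited construct, since a C-starting spacer has probably received an extra G for U6 transcription. Plasmid delivery often tolerates this, but particles supply limited guide only briefly. At some targets the extension costs roughly three- to fivefold in editing, which could make a useful correction look functionally inert.

If it is present, we will build two 20-nucleotide replacements, one retaining C and one replacing it with G, and confirm that cloning adds nothing. Because evidence covers few targets, both will be produced and concentrated alongside the original, then tested in replicated, matched dose series.

At about three days, efficiency will be calculated as indel-free, correctly edited reads divided by all aligned reads. We will select the spacer below saturation, then choose the working dose from its curve.

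Uptake will be compared with that of cells given nontargeting particles and reported beside each culture's editing efficiency. Unchanged uptake in poorly edited cultures will be classed as inconclusive.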